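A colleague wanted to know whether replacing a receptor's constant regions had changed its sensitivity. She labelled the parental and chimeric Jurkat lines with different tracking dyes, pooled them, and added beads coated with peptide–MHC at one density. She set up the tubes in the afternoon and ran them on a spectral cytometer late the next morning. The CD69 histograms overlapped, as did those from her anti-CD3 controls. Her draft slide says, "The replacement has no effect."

That slide could declare two receptors equivalent when one needs around ten times more antigen. By morning, a strongly signalling line may have spent hours near its CD69 ceiling while a weaker one gradually reached it. Pooling gives the lines the same surroundings, but neither pooling nor a better cytometer can recover a difference that has already closed. The essential repair is to harvest at about 4 hours.

She should first verify that the two lines display similar amounts of CD3 and bind similar amounts of ligand relative to CD3. A chimera that binds poorly cannot isolate the effect of its constant regions on signalling.

Next she should try harvests at 2, 4, 6 and 20 hours. Support for 4 hours is narrow, and beads may act at a different pace from presenting cells. The right harvest is one at which the stronger line has left baseline but has yet to level off.

For the main run, she should prepare a series of ligand densities, keep cell and bead numbers constant, and set up triplicates. She needs ligand-free beads and receptor-negative cells as negative controls. Her plate-bound anti-CD3 control must end at the same early time, since its overnight overlap could also have concealed a sluggish line. If that control differs, she cannot assign the effect to antigen sensing by the receptor.

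After staining for viability, CD3 and CD69, she should exclude beads and dead cells, separate the lines by dye, and compare both brightness and the fraction positive. Dividing the density the weaker line needs by the density the stronger needs for an equal response gives the gap.

If the curves still overlap, an earlier sample or a CD3ζ phosphorylation assay should precede any claim of equivalence. For now, her slide can say that both receptors respond.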